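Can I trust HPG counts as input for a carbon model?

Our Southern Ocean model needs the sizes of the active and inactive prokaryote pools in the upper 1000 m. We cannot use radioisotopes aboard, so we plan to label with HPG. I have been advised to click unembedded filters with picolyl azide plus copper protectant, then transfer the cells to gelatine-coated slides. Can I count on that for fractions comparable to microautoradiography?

Yes. At your depths, that combination typically lands within a few percentage points of microautoradiography. Standard azide finds only about half as many active cells and would inflate your inactive pool. Use the entire kit formulation, with 10 µM picolyl dye and 2:1 CuSO4/protectant (2 mM copper), for 30 minutes in darkness at room temperature. Dry the filters cell-side down on 3% gelatine, peel them off and check cell recovery. Score against killed controls at one exposure, then multiply the positive fraction by total abundance to get your model's active pool.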